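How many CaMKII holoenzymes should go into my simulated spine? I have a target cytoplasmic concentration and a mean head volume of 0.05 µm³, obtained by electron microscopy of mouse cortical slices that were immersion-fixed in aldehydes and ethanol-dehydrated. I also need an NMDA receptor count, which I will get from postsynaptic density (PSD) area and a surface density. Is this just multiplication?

Yes, but fix the volume first. Your preparation can leave heads much smaller than high-pressure freezing would, with PSDs unaffected, so you could be omitting almost half the enzyme.

Start with 0.05 × 1.81 ≈ 0.09 µm³, equivalent to widening the head 1.22-fold. At 602 particles per µm³ per micromolar, that is about 54 holoenzymes per micromolar rather than 30. Count receptors from the original PSD area, as enlarging that too would add roughly 50%.

This shrinkage isn't found universally, so test each structure against matched high-pressure-frozen tissue and try both enzyme counts.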